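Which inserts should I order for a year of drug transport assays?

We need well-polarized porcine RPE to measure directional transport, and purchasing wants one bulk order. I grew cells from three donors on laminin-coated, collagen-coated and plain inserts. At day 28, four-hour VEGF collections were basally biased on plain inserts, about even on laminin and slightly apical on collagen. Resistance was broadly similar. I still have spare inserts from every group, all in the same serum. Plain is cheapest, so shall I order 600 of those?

Measure BEST1 localization on your spare inserts, and base the order on that. Your purchase rests on a polarity ranking that these VEGF data cannot supply. In a collection that brief, coated RPE can appear to have no direction, or the wrong one, despite correct placement of this basolateral protein. You could spend a year on plain inserts after rejecting an equally good or better surface. Coatings may hold back basal VEGF, or basal bias may need time for apical clearance, but these remain hypotheses.

Work with the spares now, while they are close to day 28. Record each resistance as a number without imposing a threshold, since porcine cultures commonly average about 100–260 Ω·cm² and scatter widely.

Give the membranes 30 minutes in 4% paraformaldehyde, and cut off a portion for ZO-1 and actin. Move the remainder through 10% sucrose for 30 minutes, 20% for 30 minutes and 30% overnight at 4 °C. Embed it, make 10 µm frozen cross-sections, label BEST1 and nuclei, and photograph at around 63×.

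Next, quantify the images. Let B be summed basolateral fluorescence divided by its signal area, and let A be the same quantity for the apical side. The polarity index is B ÷ A, and correctly polarized cells exceed one. Get a value for each donor on each surface, then compare the surface means.

Buy the leader if its margin exceeds donor variation and it shows continuous ZO-1, actin rings and few mesenchymal cells. With three donors you may well get a tie. In that case, go by resistance, morphology and the share of cultures that succeed. Plain inserts might still win. Laminin with 5% serum is a sensible starting condition, but its superiority is unproven.

If you repeat VEGF, allow about 24 hours and account for the chamber volumes. Coating effects may persist even then, so do not let it override the staining.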